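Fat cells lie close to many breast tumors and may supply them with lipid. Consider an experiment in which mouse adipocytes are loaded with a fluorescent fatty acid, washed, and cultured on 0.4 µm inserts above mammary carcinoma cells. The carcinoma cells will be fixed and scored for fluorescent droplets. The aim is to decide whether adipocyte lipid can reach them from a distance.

Pair the inserts with a test of unfiltered conditioned medium, because an insert can stay negative even when donor medium labels the recipients. This happens with lipid-laden neutrophils and dormant colorectal cancer cells. The evidence is qualitative and the cause unsettled, and only running both formats will tell you whether adipocytes behave similarly.

Wash the labeled adipocytes and save the final wash. Incubate them in fresh medium, collect it, and measure their viability. Apply this medium to carcinoma cells without the customary sterile filtration, which might remove whatever carries the label. Run the inserts alongside, and image both with identical settings. Score the label itself, since a growth response could occur without lipid transfer.

If the formats disagree, split one batch of donor medium. Leave half untouched, and pass half through a 0.4 µm filter of the insert's membrane material. Apply equal volumes for equal times. Give other wells the final wash, filtered probe-only medium, or unfiltered probe-only medium. Try inserts with larger pores too.

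Read the wash first. If it labels the recipients, correct the carryover before interpreting anything else, remembering that a clean wash cannot exclude later leakage. If filtration weakens the probe-only signal, suspect adsorption or dye aggregates. If filtration removes no signal, examine dose and timing, since the collected medium may simply deliver more label. If only donor medium loses signal, the label is on something the membrane retains. That could be large vesicles, droplets, debris or adsorbed lipid, and this test does not choose among them.

Whatever the pattern, review donor viability and repeat with an independent tracer, such as isotope-labeled fatty acid. Leaked dye or dead-cell fragments could make the conditioned medium the misleading arm. If medium from healthy adipocytes delivers both tracers and the controls hold, report transfer without contact, even when the insert is blank.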